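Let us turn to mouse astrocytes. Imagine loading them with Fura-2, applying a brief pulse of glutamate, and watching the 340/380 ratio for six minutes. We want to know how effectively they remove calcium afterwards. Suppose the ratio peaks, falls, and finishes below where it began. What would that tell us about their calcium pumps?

Calling this overactive pumping could mistake a falling baseline for recovery. In rat oviduct cultures, Fura-2's two signals can decline at different rates, moving the ratio without stimulation. In astrocytes, that is a risk to check. Image unstimulated cells for six minutes, and inspect the ratio before and after subtracting background. If meaningful drift persists, your first attempt should be an exponential fitted to pre-stimulus frames alone. Divide out its relative change only if that same window forecasts the remaining unstimulated trace. Interpret the undershoot only if it outlasts these checks.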